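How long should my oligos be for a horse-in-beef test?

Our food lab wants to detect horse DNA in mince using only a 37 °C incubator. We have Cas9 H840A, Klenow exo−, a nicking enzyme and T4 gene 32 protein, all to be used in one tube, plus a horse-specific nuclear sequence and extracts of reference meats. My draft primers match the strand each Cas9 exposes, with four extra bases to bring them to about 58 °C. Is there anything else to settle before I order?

Product in this reaction builds up in two stages. A primer first lands on the flap exposed by one Cas9 and is extended toward the other. The resulting strands are then displaced and copied back by the second primer, which makes the reaction exponential.

The catch is that the far Cas9 seems to stay put and halt Klenow. Those first strands never acquire the sequence that the second primer's flap segment would recognize. Your 58 °C primer would be holding on by its four extra bases, with gene 32 protein loosening even those. Expect linear copying at best.

I would redesign as follows.

1. Make sure your guides target opposite strands, 100–250 bp apart, with outward PAMs.
2. Give each primer a 5′ tail containing the nicking site, then 16 bases complementary to the flap, running from protospacer position 16 down to 1, the base farthest from the PAM. Don't fuss over their Tm, as 40–56 °C is fine.
3. Keep following that strand into the DNA between the sites. **Paste only these additional 3′ bases into a nearest-neighbor calculator, and lengthen them until it reads over 50 °C.** This is the fix that matters, and it usually takes 15–25 bases.
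4. Draw each initial copy stopping just before the far protospacer, and verify that its overlap with the other primer still clears that value.
5. Give the extract 15 minutes with guide-loaded Cas9, then 90 minutes of amplification. Start at 50 nM per primer and, for genomic DNA, 8 µM gene 32 protein.
6. Detect with capture and reporter peptide nucleic acid probes to the product's center, since trace inputs encourage primer dimers. Include pure beef and a tube lacking Cas9.

The stalling is an inference and the cutoff a practical rule, so compare several lengths if you substitute enzymes. Performance on badly fragmented DNA is unknown, so check processed reference meat before testing canned products.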